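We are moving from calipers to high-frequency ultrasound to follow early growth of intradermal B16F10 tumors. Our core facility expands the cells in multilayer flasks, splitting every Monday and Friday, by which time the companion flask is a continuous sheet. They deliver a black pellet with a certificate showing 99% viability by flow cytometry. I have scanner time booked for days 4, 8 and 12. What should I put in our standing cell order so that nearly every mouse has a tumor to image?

Most orders specify only cell number and viability, and both can be met by cells that graft badly. B16F10 grown into a continuous sheet darkens, becomes dendritic, and yields smaller or missing tumors while still excluding viability dyes. A finer scanner cannot make up for that.

Ask the core to replace the present culture with a new thaw, and put density first in the order: every passage must stay under 80% confluence. They should split according to measured growth, starting at 50–60%, and add vessels to raise the yield. Request passage three to five in DMEM with 10% serum.

Next, require a gray-to-white pellet at each spin. A black one cancels the batch, whatever the certificate says. Retain 95% viability as an additional requirement, and arrange delivery on ice for injection within an hour.

At your first scan, over 90% of mice should carry tumors wider than 2 mm. The color criterion rests on limited evidence, so have pellets photographed beside one from a sparse culture, and compare those photographs with your measured diameters.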